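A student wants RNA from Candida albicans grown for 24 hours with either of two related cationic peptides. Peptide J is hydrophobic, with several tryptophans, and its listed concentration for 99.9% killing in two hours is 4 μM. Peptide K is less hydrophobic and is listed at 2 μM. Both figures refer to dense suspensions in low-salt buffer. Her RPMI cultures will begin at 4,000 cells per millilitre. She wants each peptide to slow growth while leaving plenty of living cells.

Question 1. The usual approach multiplies both figures by ten to allow for salt, but this wrongly assumes that relatives suffer the same penalty. What could go wrong here?

Answer. J would be used at 40 μM, which could prevent growth entirely. Hydrophobic, aromatic peptides may keep much of their activity in salt. Fewer cells, longer exposure and an endpoint easier than 99.9% killing can offset the remaining loss, so J might inhibit growth at just 4 μM. K, if sensitive to salt, might need tens of times its listed figure. The better peptide in buffer can be the worse one in RPMI.

Question 2. How should she choose the two doses?

Answer. She should first assess salt tolerance by testing killing in phosphate-buffered saline. Rising helicity with salt in circular dichroism would be supporting evidence, whereas composition is only a clue. She should then test each peptide in twofold dilutions from about 0.4 to 100 μM, in RPMI, from 4,000 cells per millilitre, for 24 hours. The concentration that lowers XTT reduction by 90% is its IC90. She should start at one quarter to one half of each IC90, adjusting from the curve to obtain enough cells.

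Question 3. What should she do if there is no time for a pilot, and how far can she trust it?

Answer. For the probably tolerant J, she should try one quarter to one half of the buffer figure, or 1 to 2 μM. For the probably sensitive K, she should try 8 to 15 times the figure, or 16 to 30 μM. These are extrapolations from very few peptides, and the fractions have not been validated for transcriptomics. With or without a pilot, she should run a dilution plate alongside and extract RNA only after confirming substantial growth, below that of controls, with most membranes intact. The doses do not apply to dense cultures, biofilms or plasma.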